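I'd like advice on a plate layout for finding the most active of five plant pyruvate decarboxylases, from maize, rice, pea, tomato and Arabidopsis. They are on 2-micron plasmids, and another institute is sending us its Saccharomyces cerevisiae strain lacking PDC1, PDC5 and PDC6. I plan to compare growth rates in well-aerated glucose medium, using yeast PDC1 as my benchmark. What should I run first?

Test the host against its wild-type parent before comparing any plant genes, so ask for both strains. Fill the first plate with replicates of the parent and of the deletion strain carrying empty vector, PDC1 or a decarboxylase known to work poorly, using your assay medium throughout.

PDC1 alone is an unsafe benchmark. In an inherited host it can grow just as slowly as an enzyme with around a thirtieth of the activity, most likely because some other defect in the strain restricts growth.

Go ahead if PDC1 gives most of the parental rate, with about 70% often a workable mark, and is clearly faster than the poor enzyme. For an in-between result, support the ranking with enzyme assays. If those two grow alike, compare your five in extracts.

If you must have a growth ranking and PDC1 is far behind the parent, delete the three genes with Cas9 in a healthy strain and repeat that first plate. Whichever host you use, pick the winner after measuring activity and product.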